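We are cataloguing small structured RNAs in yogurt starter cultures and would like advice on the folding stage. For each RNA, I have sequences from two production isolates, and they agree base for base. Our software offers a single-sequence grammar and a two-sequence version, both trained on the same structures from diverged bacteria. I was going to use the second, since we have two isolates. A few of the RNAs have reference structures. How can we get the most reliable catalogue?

With only those isolates, use the single-sequence option. The pairwise version can learn from diverged bacteria that unchanged positions are likely to pair. Your loops are unchanged too, so it may fill them with false pairs. You would recover about as much true structure while losing perhaps close to ten points of positive predictive value (PPV).

Better still, search other species for partners about 55–80% identical to your RNAs, and use the pairwise option with those. That can increase both recovery and reliability.

This behavior has been characterized in only one grammar, with the cause inferred, so test your software on the reference RNAs. Predict each alone, with the matching isolate, and with a diverged partner, always grading just the target. Compute sensitivity as correct over reference pairs and PPV as correct over predicted pairs. Then take sensitivity/PPV, the number of predicted pairs per reference pair. An increase with the matching isolate, without a change in sensitivity, confirms overcalling. A steep fall in sensitivity is a reason to check the implementation.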